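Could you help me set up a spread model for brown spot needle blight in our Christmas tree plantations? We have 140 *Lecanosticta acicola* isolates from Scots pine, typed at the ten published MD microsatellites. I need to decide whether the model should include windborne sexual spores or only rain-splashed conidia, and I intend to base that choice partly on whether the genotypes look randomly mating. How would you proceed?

First, drop one of MD1 and MD11 and one of MD6 and MD10, keeping whichever scores more reliably. In the reference assembly, MD11 lies inside MD1 and MD6 overlaps MD10, so you have at most eight independent loci. Overlapping markers travel together through meiosis, which can make a sexual population look clonal and lead you to omit windborne spores.

Rebuild genotypes from those eight, clone-correct, and test the standardized index of association (r̄d) using poppr's `ia` with 999 permutations. Confirm the conclusion with the alternative markers before it shapes your model.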